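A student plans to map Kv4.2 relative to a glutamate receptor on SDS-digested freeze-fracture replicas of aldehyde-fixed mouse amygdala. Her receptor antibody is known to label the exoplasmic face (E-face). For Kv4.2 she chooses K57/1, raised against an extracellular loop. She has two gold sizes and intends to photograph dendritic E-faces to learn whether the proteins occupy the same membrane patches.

**1. What is her plan likely to show?**

She will probably see receptor label with almost no Kv4.2, and could wrongly infer segregation. Although extracellular epitopes normally label the E-face, K57/1 labels the protoplasmic face (P-face) in such tissue. Photographing only E-faces could miss essentially all of its signal.

**2. How can she tell whether P-face gold is specific?**

She should survey both faces in wild-type and identically prepared knockout tissue, and run an antibody against the intracellular C-terminus of Kv4.2 in parallel. She can accept labeling that vanishes in the knockout and matches the second antibody in face and distribution. Peroxidase labeling of sections independently checks the compartment. Her own controls matter because this unexplained reversal rests on limited, qualitative evidence for one antibody.

**3. How should she redesign the double labeling?**

She should collect matched complementary replicas, find both halves of the same dendritic membrane, and mirror and align the images. She can then compare Kv4.2 on the P-face with receptor on the E-face. Any new antibody or preparation needs its face established afresh.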